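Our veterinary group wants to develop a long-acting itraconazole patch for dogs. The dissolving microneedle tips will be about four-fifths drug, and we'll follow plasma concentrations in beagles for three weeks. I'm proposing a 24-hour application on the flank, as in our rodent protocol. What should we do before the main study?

Compare 24-hour and 48-hour wear on matched sites on live beagles, using the final patch and dressing. Drug-heavy islatravir tips that work within a day in rats can need two days or more in minipigs, where early removal wastes almost everything. Whether your patch behaves similarly in dogs is unknown.

Examine the tips and measure drug in patches, dressings and wipes against unused patches. If 48 hours leaves less, lengthen wear. If both leave little, keep 24. If both leave most, try more time, better insertion or reformulation. Proceed when your chosen wear gives sustained plasma levels.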